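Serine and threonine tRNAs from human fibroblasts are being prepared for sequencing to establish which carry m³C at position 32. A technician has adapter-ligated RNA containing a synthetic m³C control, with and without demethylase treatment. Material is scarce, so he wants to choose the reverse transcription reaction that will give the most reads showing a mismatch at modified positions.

If N copies reach m³C, a fraction b continue, and a fraction m of those are miscopied, then Nbm informative reads result. He should therefore maximize bm, which equals mutated read-throughs divided by all arrivals, including stops. Neither factor follows from general fidelity or m¹A bypass. Both are high for ProtoScript II despite its M-MuLV origin, making it the first choice. The reaction uses supplied buffer, 1 mM dNTPs and 10 mM DTT for one hour at 42 °C, plus 16 hours at 35 °C. Its lead over HIV enzymes is provisional, and measuring bm on his control can test it.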